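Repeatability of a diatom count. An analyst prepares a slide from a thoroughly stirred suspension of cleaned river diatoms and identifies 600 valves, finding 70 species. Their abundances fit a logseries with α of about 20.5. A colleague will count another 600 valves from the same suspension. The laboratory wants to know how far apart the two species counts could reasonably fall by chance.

Fisher's variance for a species count understates uncertainty when attached to a total extrapolated from a small sampled fraction. For a 1% sample, the true standard error is about three to five times larger. Here both analysts count 600 valves from one suspension, so nothing is extrapolated and the classical formula applies. With n = 600,

Var(s) = α ln[(2n + α)/(n + α)] − α²n/(n + α)² ≈ 13.

The difference between two independent counts has twice this variance. Their tallies should therefore agree within 1.96√26, or about 10 species, roughly 95% of the time.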